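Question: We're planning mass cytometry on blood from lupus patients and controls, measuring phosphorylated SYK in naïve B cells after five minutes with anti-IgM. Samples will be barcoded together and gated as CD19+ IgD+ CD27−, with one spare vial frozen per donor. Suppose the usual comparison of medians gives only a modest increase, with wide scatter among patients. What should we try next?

Best answer: Look at how much you're asking a few markers to guarantee. A short definition can cover two populations, and when their ratio varies between people, it generates both scatter and apparent group effects. Your gate could include unswitched memory cells with little CD27. If they signal more strongly, patients who have many would seem to have overactive naïve cells.

For mass cytometry, that's conjecture. When surface proteins are read by sequencing and gated in software, close to a third of this gate can be memory, with the proportion depending on disease. Fluorescence-sorted cells look much purer. No one has explained that, and results aren't uniform between labs.

Your instrument destroys its cells, so thaw the spare vials, sort the equivalent gate and sequence the receptors. Compare mutations per sequence across donors: naïve cells should have almost none. This tests the gate on another platform, so a clean result is only partial reassurance, but replotting IgD against CD27 offers no independent evidence at all.

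Resist tightening on CD20, CD21 and CD24 unless you find memory cells. Those gates drop many events, have been evaluated only computationally and outside autoimmunity, and don't eliminate the disease association. If contamination varies, see whether it tracks phospho-SYK, and whether the lupus effect remains once you account for it.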